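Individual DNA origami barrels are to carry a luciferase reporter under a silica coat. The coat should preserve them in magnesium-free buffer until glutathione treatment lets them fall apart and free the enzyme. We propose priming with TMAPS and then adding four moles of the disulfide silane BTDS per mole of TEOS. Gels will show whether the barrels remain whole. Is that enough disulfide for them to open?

The usual calculation equates coating composition with feed composition, but counts only what enters the tube. With r moles of BTDS per mole of TEOS, BTDS supplies 2r/(2r + 1) of their silicon. At r = 5 that is about 90%, yet the resulting coating on origami crystals does not dissolve in glutathione, probably because TEOS deposits faster. Our r = 4 therefore guarantees nothing.

Removing TEOS altogether does give origami a disruptable coat. Start with 50 µL of 50 nM barrels, add TMAPS and then neat BTDS at sixfold and 125-fold excess over nucleobases, and rotate for four days to allow protection to develop.

Since blend performance differs across laboratories, we need a direct readout. Without magnesium, a surviving barrel indicates protection, provided bare barrels fall apart. Hence we coat both ways at matched dose and time, incubate for three hours with or without fresh 10 mM glutathione, wash, and run gels after three hours in magnesium-free Tris-acetate-EDTA.

We begin with BTDS alone and commit luciferase to a recipe once its barrels break only after reduction.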